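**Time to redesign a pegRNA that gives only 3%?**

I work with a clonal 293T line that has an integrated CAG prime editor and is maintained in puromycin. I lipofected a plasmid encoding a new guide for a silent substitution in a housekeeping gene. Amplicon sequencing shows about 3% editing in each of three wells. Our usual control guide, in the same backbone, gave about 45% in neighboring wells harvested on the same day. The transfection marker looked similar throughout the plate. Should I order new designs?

Go ahead and order them. Your results point to the guide or its target site.

With an integrated editor, it is often worth checking expression before spending money on guides. That matters especially when CMV drives the editor, because such cassettes can edit poorly, possibly through promoter silencing, and make a good guide look bad. However, your control reached 45% in the same CAG line on the same day. These cells clearly make enough working editor, so a blot or a promoter swap would not change your next move.

Confirm the sequence of the weak plasmid and check that your line's target matches the reference. Then build a small panel that varies the lengths of the primer binding site and the reverse transcription template. Include another spacer if a suitable PAM lies near the substitution. Transfect equal amounts in replicate, with the current design and your control alongside, and harvest everything together. Choose the design that gives the most intended edits with an acceptably low level of indels.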